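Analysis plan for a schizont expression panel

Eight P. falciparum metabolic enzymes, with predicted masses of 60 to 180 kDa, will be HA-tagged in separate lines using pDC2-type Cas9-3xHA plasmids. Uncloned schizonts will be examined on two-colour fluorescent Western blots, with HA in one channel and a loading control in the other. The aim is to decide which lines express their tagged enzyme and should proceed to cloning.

Scoring against the untransfected parent alone is customary, but could pass lines with no tagged enzyme. Cas9 can remain expressed after selection and contributes HA bands around 168 and 95 kDa, both missing from the parent.

Every gel will therefore carry the parent and a line expressing the same Cas9 with no other HA protein. Membranes will be scanned whole, and that control must display its 168 kDa band. Candidates overlapping either Cas9 band will first be rerun for longer. Only lines with a band absent from both controls will proceed to cloning.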